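A hasty reader of a cell fusion assay might decide that a peptide barely repairs a shortened receptor. Yet the schedule was chosen for the intact receptor. Given a long preincubation with peptide at its own suitable temperature, the shortened one does much better, probably because it engages slowly. A single condition can thus pass for a property of the thing tested.

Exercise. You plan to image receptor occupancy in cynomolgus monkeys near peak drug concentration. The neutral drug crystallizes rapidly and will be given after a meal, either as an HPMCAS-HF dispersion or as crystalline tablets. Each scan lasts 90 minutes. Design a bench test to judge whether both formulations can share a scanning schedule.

Solution. One test is to speak for two unlike materials, and a conventional setting may show only one at its best. The formulations stand for the receptors, and standard fed medium at pH 5.8 for the borrowed schedule. Here the convention may be too generous. Fed monkeys reportedly have intestinal pH values of 5–6, and HPMCAS-HF can release well at 5.8 but badly at 5.0–5.5. Scans could therefore precede the peak by many hours.

Test both products in FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0 for five hours, and inspect the solids microscopically. Poor acidic release with crystals in the matrix warns of lower, much later exposure, though that link is only probable. If you see it, sample plasma to 48 hours, including points between 8 and 24, before booking scans.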